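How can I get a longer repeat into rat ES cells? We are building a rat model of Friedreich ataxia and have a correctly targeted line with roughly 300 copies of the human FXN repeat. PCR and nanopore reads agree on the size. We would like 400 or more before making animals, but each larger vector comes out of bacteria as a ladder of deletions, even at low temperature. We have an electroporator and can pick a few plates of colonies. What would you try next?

I would work on the tract you have already integrated, and put wild-type Cas9 first. In mouse ES cells, a double-strand break next to an FXN repeat usually leaves its length alone, but around one clone in thirty gains something like 100 to 250 copies. Don't stake the project on a nickase just because it seems safer. Nicks can expand C9orf72, yet they may do nothing at FXN.

That guidance has a slim basis, other labs have had mixed results, and your cells are rat. Check it by running nuclease and nickase side by side before you scale up.

1. Find a guide that cuts unique DNA around 15 bp outside the repeat. If both sides offer one, test them in separate samples.
2. For each sample, preassemble 120 pmol of protein with 230 pmol of guide and electroporate two million cells. You don't need a template or antibiotic. Grow untreated subclones as well.
3. The mouse schedule is feeders first, gelatin after two days, and picking on day ten. Adapt the culture conditions to what your rat line tolerates.
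4. Start with a plate per enzyme and estimate the expanded fraction, p. You need ln(0.05)/ln(1−p) colonies for 95% odds of a hit, so a 1% rate means about 300. One empty plate isn't conclusive. Plan on 200 to 300 for the main screen.
5. Run PCR across the tract with the parent in a neighboring lane. Look for a larger band, since no band could just mean that repair removed a primer site.
6. Put candidates on your nanopore to check size, interruptions and mixed populations.
7. Read both flanks, because small indels at the cut are likely. Freeze some siblings that were cut but didn't expand as controls, and make sure the guide still matches before you attempt a second round.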